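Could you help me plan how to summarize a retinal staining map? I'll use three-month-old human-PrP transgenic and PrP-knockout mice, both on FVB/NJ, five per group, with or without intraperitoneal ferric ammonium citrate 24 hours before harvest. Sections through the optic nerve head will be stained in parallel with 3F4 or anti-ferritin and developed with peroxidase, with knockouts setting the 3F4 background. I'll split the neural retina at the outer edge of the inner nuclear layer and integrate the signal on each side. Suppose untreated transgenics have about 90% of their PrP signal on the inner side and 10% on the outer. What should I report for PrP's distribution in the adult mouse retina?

Splitting the retina at the outer edge of the inner nuclear layer assumes that there is a normal outer retina beyond it, with an outer plexiform layer, photoreceptor nuclei, and inner and outer segments. So I need to ask whether these mice have one. FVB/NJ is homozygous for the rd1 mutation in Pde6b. Rods begin dying in the second postnatal week and are nearly gone by three to four weeks. At three months, I'd expect at most a broken row of residual cones and a collapsed outer plexiform layer.

Is that enough to explain 90:10? Easily, because photoreceptors normally occupy roughly half the retinal thickness, and here almost all the remaining tissue lies on the inner side. Even uniform staining could give that ratio. The knockouts establish antibody background, but they have lost the same layers. Dividing by area wouldn't recover the missing cells either, and the ferritin maps share this limitation.

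I would therefore not report that PrP is 90% inner retinal in the adult mouse. I'd report that, in photoreceptor-degenerate FVB/NJ transgenics, human PrP staining lies mainly in the surviving inner retina, giving layer thicknesses and signal per area, and stating that normal photoreceptor expression cannot be assessed. A nuclear counterstain will show the loss directly. For a normal adult map, I'd use animals with functional Pde6b, such as a sighted FVB congenic background for the transgene, or C57BL/6J with matched knockouts and an antibody recognizing mouse PrP, which 3F4 does not.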